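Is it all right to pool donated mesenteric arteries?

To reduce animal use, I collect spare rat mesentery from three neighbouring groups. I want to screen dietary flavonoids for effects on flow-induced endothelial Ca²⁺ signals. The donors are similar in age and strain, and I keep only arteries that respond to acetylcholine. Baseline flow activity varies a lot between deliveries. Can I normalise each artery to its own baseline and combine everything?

Ask each group how it kills its rats before you pool anything. Get the full drug list, with the brand, maker, batch and excipients of any pentobarbital, and sort your baselines accordingly.

The reason is that formulations are not interchangeable. Carotid endothelium keeps its flow response after Euthatal or CO₂, but can lose practically all of it after Pentoject, even once rinsed. Such tissue still reacts to acetylcholine and would pass your entry test. Normalising would then mean dividing by almost nothing, and an inhibitory flavonoid would look inactive.

Request animals killed with CO₂ wherever the donors' approvals allow. Before accepting a barbiturate source, compare a few of its animals with CO₂ donors at the same verified shear. Count the percentage of cells activated by plain flowing saline, then test 100 nM acetylcholine separately. Accept the source only if flow responses are comparable, and recheck when its product changes.

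This is one laboratory's observation in carotids, so let that comparison tell you whether mesenteric vessels share the problem.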